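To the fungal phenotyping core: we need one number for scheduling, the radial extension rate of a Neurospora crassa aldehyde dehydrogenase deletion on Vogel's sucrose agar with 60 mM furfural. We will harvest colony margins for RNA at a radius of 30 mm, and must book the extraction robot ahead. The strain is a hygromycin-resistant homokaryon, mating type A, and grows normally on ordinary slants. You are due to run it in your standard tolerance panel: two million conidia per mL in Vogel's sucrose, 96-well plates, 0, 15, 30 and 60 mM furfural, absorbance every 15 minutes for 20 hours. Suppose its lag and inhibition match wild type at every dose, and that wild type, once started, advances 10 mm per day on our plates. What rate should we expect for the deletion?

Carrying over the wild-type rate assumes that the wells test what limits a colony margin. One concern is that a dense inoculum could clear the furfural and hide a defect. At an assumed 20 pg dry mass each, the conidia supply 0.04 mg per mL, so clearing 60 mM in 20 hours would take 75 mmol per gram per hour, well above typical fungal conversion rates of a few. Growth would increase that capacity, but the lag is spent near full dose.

So the cells probably do meet the furfural, but are they doing the same job as the cells you will harvest? The panel follows conidia through germination and their first 20 hours submerged. Your margin consists of established hyphae advancing over agar for at least three days. A gene could be dispensable for the first and important for the second, and adding doses only repeats the first test. Normal growth on slants says nothing about extension under furfural.

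No estimate I can make tells me whether this gene is such a case. It is an observed fact, without an established mechanism, that deleting an aldehyde dehydrogenase in Neurospora can leave the liquid curves looking normal while markedly impairing growth on furfural agar. How often that happens is unknown, but losing even a quarter of the speed would move your harvest by a full day.

I therefore cannot give you a rate from the panel, and you should allow for one well below 10 mm per day. Hold the booking while we spot equal inocula of the deletion and wild type on your 60 mM plates in triplicate. We will record when each starts, measure the radius daily to 30 mm, and give you that lag and rate for scheduling.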